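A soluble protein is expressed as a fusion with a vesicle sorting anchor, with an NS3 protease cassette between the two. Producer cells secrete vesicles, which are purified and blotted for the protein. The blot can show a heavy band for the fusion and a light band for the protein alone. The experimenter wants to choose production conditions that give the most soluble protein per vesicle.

Free cargo per vesicle equals cargo loaded multiplied by the fraction cleaved. Asunaprevir preserves the anchor for loading but holds the second factor near zero. Washing and warming cannot be counted on to raise it, because cleavage stalls after isolation. Without inhibitor, cutting appears slow enough that some fusion is sorted first, leaving both factors above zero. Therefore, produce without asunaprevir and skip warm maturation. Measure free/(free + fusion) and free signal per particle. Support is limited to Cre in one cell line, so check yours against an inhibited control.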